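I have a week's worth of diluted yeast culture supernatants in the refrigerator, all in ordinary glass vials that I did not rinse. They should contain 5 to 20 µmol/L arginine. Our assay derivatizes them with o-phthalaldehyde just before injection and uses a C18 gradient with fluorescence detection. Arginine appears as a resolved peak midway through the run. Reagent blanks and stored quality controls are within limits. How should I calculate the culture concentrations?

Use your normal calibration. Storage in unrinsed glass inflates arginine results in direct anion-exchange amperometry, where the amino acid emerges almost unretained and overlaps a signal from the vial. In your assay, derivatized arginine is retained and resolved on C18, far from the early peaks, so that overlap does not occur.

Derivatize fresh standards with the same timing as the samples, fit fluorescence area against concentration, read off each unknown, and multiply by its dilution factor. With your controls passing, you need neither different vials nor a correction for the week's wait.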